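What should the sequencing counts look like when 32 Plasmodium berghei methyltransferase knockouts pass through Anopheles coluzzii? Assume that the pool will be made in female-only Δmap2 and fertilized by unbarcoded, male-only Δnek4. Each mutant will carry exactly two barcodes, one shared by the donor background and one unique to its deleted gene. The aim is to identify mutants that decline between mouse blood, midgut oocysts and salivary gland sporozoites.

Let a sample contain N mutant genomes. They supply N donor barcodes and N gene barcodes, however the mutants are distributed. With comparable amplification:

Donor share = donor reads / all barcode reads ≈ N / 2N = 50%.

Removing a defective mutant removes both its barcodes, so real hits should leave this share unchanged. It therefore serves as a check at every stage.

Δmap2 fails that check when crossed to Δnek4 in Anopheles coluzzii. Its share holds in blood, then runs below 50% and varies widely in oocysts and sporozoites. Checking blood alone reveals nothing wrong. Make the pool in Δhap2, which seems to escape the decline and does detect transmission defects, except those covered by the male's intact allele.

Notice also that N cancels. A sparse infection can give the same share as a heavy one, so oocysts must be counted separately.

Run a small replicated pilot, measuring the share in blood 5–8 days after transfection and in midguts and glands 12 and 21 days after feeding. Scale up when oocysts are abundant and all three shares sit near 50%.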